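A hasty reader of heart attack statistics would credit the country with lower inpatient mortality with better care. Yet where deaths in the emergency department are billed as outpatient visits, they never enter the inpatient records. A few unusually ill patients vanish, and that country looks safer even under identical diagnostic definitions.

More generally, an entry rule that excludes a distinctive minority distorts the result, and two different rules can manufacture a difference.

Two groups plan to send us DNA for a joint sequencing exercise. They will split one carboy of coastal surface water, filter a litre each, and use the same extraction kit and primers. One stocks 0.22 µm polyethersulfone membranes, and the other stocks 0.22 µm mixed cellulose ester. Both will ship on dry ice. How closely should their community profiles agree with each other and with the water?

Each membrane sets an entry rule, as a billing system does, and cells that pass it go unrecorded like the emergency deaths. Expect similar lists of abundant taxa, but expect both profiles to underrepresent small cells, probably more so with polyethersulfone. A disagreement could be wrongly blamed on one group's handling.

About a tenth of coastal prokaryotes commonly pass 0.22 µm. Allow 9-15% for polyethersulfone and roughly 1-8% for mixed cellulose ester, as starting estimates. The escaping cells are enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea.

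We advise using one membrane type, although that only makes the omission similar. To see what is missing, count whole water and filtrate with a cytometer threshold that captures dim cells. Then pass each filtrate through a 0.1 µm filter and send us that DNA too.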